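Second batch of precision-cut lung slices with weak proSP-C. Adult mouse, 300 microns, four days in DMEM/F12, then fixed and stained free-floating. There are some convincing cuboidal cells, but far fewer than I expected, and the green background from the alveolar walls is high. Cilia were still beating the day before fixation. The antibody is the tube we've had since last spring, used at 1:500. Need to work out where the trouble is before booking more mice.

My best bet is that the type 2 cells are losing proSP-C in culture, with autofluorescence hiding the dimmer ones. That decline is common over four days in basal medium, and beating cilia only show that the airways are alive. Poor antibody penetration comes next, then a tired or overdiluted antibody.

Before booking mice, stain leftover slices alongside day-zero slices or borrowed fixed adult lung, including a no-primary control. Use a far-red secondary, since alveolar elastin glows green. Permeabilise in 0.5% Triton X-100, compare 1:200 with 1:500 for 48 hours at 4°C, and give the secondary overnight with long washes. Add a borrowed antibody aliquot if possible, and take confocal stacks.

Bright fresh tissue with weak day-four slices points to culture. Signal confined to the cut surfaces means penetration, so image a consistent shallow depth or cryosection the slices. If fresh tissue stains only with the borrowed antibody, replace yours. If both fail, suspect the secondary or overfixation. An hour in 4% paraformaldehyde is usually enough.

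If culture is responsible, fix the next batch on days zero, one, two and four, and use the latest point that holds up. If you need four days, omit any serum and trial KGF at 10 to 50 ng/ml. LAMP3 is a useful second marker, though it can decline too.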